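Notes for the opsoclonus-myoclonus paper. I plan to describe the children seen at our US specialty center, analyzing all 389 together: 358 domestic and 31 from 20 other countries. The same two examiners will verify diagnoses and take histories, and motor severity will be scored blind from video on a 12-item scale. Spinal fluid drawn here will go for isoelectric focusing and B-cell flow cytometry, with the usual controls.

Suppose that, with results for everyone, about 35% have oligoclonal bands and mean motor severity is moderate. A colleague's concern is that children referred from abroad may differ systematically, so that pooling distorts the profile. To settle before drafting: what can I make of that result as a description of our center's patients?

Let's put the two groups side by side. We have 31 international children out of 389, so they carry 8% of the weight and domestic children carry 92%. They could well differ, since families who travel far may bring children with more severe, longer-standing or more heavily treated disease. Any such difference, though, moves our pooled figure by only 0.08 times the gap between the groups.

For bands, 35% means about 136 positive children. If every international child were positive, the domestic rate would be 105 of 358, or 29%. If none were, it would be 136 of 358, or 38%. Those are the absolute limits. A large but more believable gap of 20 percentage points shifts the pooled result by 1.6 points, against a 95% sampling margin of roughly five points either way.

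For severity, suppose each item runs from 0 to 3, giving 36 points. If the international children averaged a full 10 points worse, our mean would rise by 0.8. The scale has a ceiling, so a few extreme children cannot drag it far, and we would change the label only if the mean already sat on a category boundary. Travel also adds no sample transit time, because the fluid is drawn here, and everyone has the same examiners and assays.

Finally, we ask which population we mean to describe. The international children are our center's patients, so they belong in that description even if they differ. Referral selection would matter if we claimed to represent all children with the disease.

We can therefore pool them and report that about 35% of our center's patients have oligoclonal bands, roughly 30 to 40%, with moderate mean motor severity at evaluation. A line giving the domestic-only figures should settle our colleague's concern.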